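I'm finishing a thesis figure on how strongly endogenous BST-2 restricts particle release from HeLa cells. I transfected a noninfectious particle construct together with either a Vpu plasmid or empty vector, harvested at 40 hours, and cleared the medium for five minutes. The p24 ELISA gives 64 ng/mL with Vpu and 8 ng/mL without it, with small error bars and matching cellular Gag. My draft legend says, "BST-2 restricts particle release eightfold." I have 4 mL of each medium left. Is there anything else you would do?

Use that leftover medium to find out how much of the p24 is in particles. Without Vpu, particles stay tethered, but free capsid protein can still reach the medium and may supply most of your signal. An eightfold ELISA difference can then go with a particle difference nearer 20- to 40-fold. Small error bars and matching expression cannot exclude this. Not every group finds such a discrepancy, so test for it as follows.

1. Reserve 0.5 mL of each medium as input. Centrifuge 1 mL portions at 23,000 g for three hours, keep the supernatants, and resuspend each pellet in 100 µL.
2. Run all three sample types in the ELISA and work out total nanograms. Each portion without Vpu should yield about 8 ng across pellet and supernatant. Resolve any shortfall, because losing part of that pellet inflates the apparent restriction.
3. For each condition, divide the pellet amount by the amount loaded to obtain f.
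4. Report the pellet ratio, allowing for any difference in cellular Gag. It equals 8 × f(with Vpu) / f(without Vpu). Purely as arithmetic, fractions of 0.8 and 0.2 would give 32-fold, whereas equal fractions would support your eightfold.
5. Verify the ratio on an immunoblot by diluting the Vpu pellet from 1:2 to 1:64 and finding the lane that matches the other pellet. Inspect the uncleaved Gag band as well, since many kits detect it weakly and unequal processing would skew the comparison.

In the legend, call the result "Vpu-relieved restriction," because any BST-2 activity that Vpu leaves intact is invisible here. Note also that pellet p24 reflects particle counts only when Gag per particle is similar.

If the thesis is due first, say that supernatant p24 differed eightfold and that the particle effect is probably no smaller and possibly severalfold greater. Do not turn that into percent retention.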